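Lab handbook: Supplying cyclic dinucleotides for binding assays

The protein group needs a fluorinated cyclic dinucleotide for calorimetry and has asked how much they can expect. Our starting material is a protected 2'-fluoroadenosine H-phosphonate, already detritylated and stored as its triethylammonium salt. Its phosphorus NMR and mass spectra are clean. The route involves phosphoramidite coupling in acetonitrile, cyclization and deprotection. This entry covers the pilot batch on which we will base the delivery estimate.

A pure triethylammonium H-phosphonate may barely dissolve in acetonitrile. Direct coupling can therefore give a misleadingly poor pilot, even with extra pyridinium trifluoroacetate or ethylthiotetrazole. Keep the acid and pyridine treatment although the trityl is gone, provided the protecting groups tolerate it.

1. Dissolve the salt in dichloromethane (12 mL/mmol). Add water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL/mmol), and stir for 10 minutes. The aim is a more soluble form.
2. Add pyridine (18 equivalents). The resulting pyridinium dichloroacetate probably activates the coupling.
3. Evaporate, then co-evaporate three times with dry acetonitrile to remove water. Avoid washing or chromatography, which could remove the pyridinium salt.
4. Confirm dissolution in dry acetonitrile at 0.4 M, so that no amidite is wasted.
5. Add amidite (1.3 equivalents) in acetonitrile, reaching 0.1 M, and stir for 10 minutes without added activator.
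6. Oxidize with tert-butyl hydroperoxide (3 equivalents, 30 minutes) to stabilize the linkage, then finish as usual.

Evidence for the benefit is limited and qualitative, so base the delivery estimate on your pilot's isolated yield.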